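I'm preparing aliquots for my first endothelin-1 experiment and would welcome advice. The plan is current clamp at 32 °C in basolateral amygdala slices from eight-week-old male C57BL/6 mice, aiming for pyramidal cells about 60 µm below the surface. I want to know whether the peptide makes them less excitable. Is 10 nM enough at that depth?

Go fiftyfold lower, to 200 pM. Your cells will fire less and need more current, but you will still have spikes to count. Even 1 nM shuts off their evoked firing entirely, and there are less definite signs that it tightens vessels and makes recordings unreliable. Whether that silence is true neuronal inhibition remains unsettled, so adding extra for penetration buys you an ambiguous answer.

Make aliquots for 200 pM. Call any later nanomolar silence inhibition only if the slice holds still, resting potential and resistances indicate a healthy recording, and bigger steps or washout bring spikes back.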